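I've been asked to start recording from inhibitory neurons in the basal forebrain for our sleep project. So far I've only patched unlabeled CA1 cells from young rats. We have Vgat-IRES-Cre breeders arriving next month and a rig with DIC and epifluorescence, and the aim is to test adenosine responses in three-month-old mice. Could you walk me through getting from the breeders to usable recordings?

Cre alone is invisible, so I'd label with a Cre-dependent AAV in adults. A reporter cross also records developmental Vgat expression and can mark many cholinergic neurons here. This may vary by reporter and subregion, so check your labeling.

1. Breed to wild types, allowing four months until recording. At eight weeks, inject about 30 nl of AAV-hSyn-DIO-mCherry, then wait four weeks. In pilot mice, confirm placement and that red cells express Vgat mRNA and lack ChAT staining. Injected Cre-negative mice should show essentially no label.
2. Practice on spare adults, whose slices are less forgiving. Perfuse with cold NMDG solution and cut 250 to 300 µm coronal slices near bregma.
3. Recover in NMDG at 33°C for 10 minutes, then in room-temperature HEPES ACSF for an hour.
4. Find somata by fluorescence and confirm under DIC, since the neuropil glows too. Patch away from the injection track at 32°C with 3 to 5 MΩ potassium gluconate pipettes containing ATP, GTP and biocytin.
5. Record five stable minutes, apply 50 to 100 µM adenosine, then wash out. Use 0.5 µM TTX plus synaptic blockers to isolate direct effects, and 200 nM DPCPX to test A1 involvement.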